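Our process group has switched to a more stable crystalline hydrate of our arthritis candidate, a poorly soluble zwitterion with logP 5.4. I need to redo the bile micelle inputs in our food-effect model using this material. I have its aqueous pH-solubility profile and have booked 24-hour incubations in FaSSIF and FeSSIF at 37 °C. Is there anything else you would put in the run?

Yes, add matched vials containing oleic acid and cholesterol, respectively 0.53 and 0.027 mg/mL for FaSSIF and 6.5 and 0.72 mg/mL for FeSSIF. Without fatty acid, fasted solubility may read about double, making meals seem less important.

Run all fasted vials at pH 6.5 and fed vials at pH 5, 6.5 and 7, since the lipids can help or hinder depending on pH. Derive one set of neutral and ionized partition coefficients from your original media and another from the enriched media. Simulate with both. Few data support generalizing this effect, so prefer the enriched set only provisionally and test it against fasted human exposure.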